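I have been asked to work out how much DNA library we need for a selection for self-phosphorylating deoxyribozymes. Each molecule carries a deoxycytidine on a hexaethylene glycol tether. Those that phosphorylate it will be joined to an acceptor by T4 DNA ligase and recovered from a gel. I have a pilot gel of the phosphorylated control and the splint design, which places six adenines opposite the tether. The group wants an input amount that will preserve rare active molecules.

My estimate depends on capture efficiency, so I should examine the splint before scaling anything up. Its unpaired bases have to fit within the tether's reach or loop out. The tether typically spans 0.79 times its extended 24.5 Å, or about 19 Å. Six stacked adenines span about 29 Å. They look reassuringly helical, but they probably keep the ends apart, and I would lose nearly all the active molecules.

Six thymidines can loop out and should recover tens of times more. Two match the tether's span and should do best, so I will order that version.

I will test the phosphorylated control at 3.3 µM with 4 µM ligase, 1.25 equivalents each of splint and acceptor, and no more than 33 µM ATP, following it for six hours at 20°C. The rule comes from a short model junction, so I will also try one and three thymidines in our library context.

Then I can divide the number of copies we need to recover by the measured capture fraction, allowing separately for incomplete phosphorylation and gel losses.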